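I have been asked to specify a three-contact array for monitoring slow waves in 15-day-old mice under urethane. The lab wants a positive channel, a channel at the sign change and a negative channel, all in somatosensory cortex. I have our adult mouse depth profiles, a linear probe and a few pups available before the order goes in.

My first thought was to shrink the adult depths, but the reversal follows synaptic currents. In rat hindlimb cortex under urethane, it lies near 400 µm in adults and around 750–900 µm at days 14–16, although layer thicknesses are similar. Middle-layer sinks are immature, so layer VI dominates and the crossing is deep and gradual. Shrinking would increase the error.

That evidence is narrow, and I cannot assume the numbers hold in mice. I need our own profiles before ordering.

I will span the cortex with the linear probe in several pups, using a neck reference because a nearby one distorts the landmarks. After aligning to the pia, I will compute mean squared voltage at 0.5–3 Hz for each depth, find the trough and check for opposite signs on either side. The median trough depth sets my middle contact, and I will note its spread. The outer contacts go where waves are clearly positive and negative.

For layer labels, I will mark tracks and divide histological depths by the square root of section area after processing over area before.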